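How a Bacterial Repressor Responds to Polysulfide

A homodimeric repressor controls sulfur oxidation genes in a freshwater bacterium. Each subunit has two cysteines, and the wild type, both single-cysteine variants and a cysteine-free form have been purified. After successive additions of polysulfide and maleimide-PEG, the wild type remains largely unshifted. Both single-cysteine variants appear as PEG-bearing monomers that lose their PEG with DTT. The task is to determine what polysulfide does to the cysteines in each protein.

A labeled band shows what a protein became during labeling, which may differ from what it was beforehand. Polysulfide can tie two single-cysteine subunits together, and the maleimide-PEG step can convert that dimer, even completely, into monomers with DTT-sensitive tags. For now, these variants can be said only to form an adduct consistent with either a persulfide or a labile sulfur bridge.

Distinguishing the two requires an unlabeled aliquot. Prepare all four proteins at 20 µM and pH 8 in three states: reduced with 1 mM DTT, oxidized with 5 mM CuCl₂, and treated with 0.5 mM polysulfide. After 15 minutes at 30 °C, split every reaction into three. One part is left alone, one receives 1–5 mM maleimide-PEG, and one receives maleimide-PEG and later excess DTT. Electrophorese them alongside each other in SDS, without boiling or adding reducing sample buffer. Then use intensities from the unlabeled lane alone:

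Crosslinked fraction = dimer / (dimer + monomer)

A variant that was monomeric before gaining removable PEG probably carried a persulfide or longer chain. One that was dimeric probably held a sulfur bridge that labeling destroyed. Disulfide dimers persist until DTT is added, so the oxidized sample cannot reveal this loss.

Complete the analysis with intact masses, both with and without iodoacetamide. Sulfur adds 32 Da, alkylation adds 57 Da, and an alkylated persulfide adds 89 Da. Extend the scan to dimer masses, because a sample that is dimeric on gels can still yield MALDI monomer peaks.

If the unshifted wild type is monomeric, it likely contains an internal bridge. Extra sulfur without alkylation would identify a polysulfide link, and such internal links can resist labeling. Its variants need individual assessment, since removing either cysteine may redirect the other across the subunit interface.

The intersubunit chemistry remains an inference from qualitative gels of one repressor's variants. Comparing unlabeled and labeled lanes tests whether it extends to this one.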